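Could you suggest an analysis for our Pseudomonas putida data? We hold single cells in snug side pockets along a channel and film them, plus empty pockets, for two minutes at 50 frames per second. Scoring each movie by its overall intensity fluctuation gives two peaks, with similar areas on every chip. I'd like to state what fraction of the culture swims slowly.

Those areas may overstate it. Trapped swimmers can pass through long sluggish spells, which would mislabel some on every chip.

First, plot each cell's SD(window)/SD(empty pocket) using sliding 5-second windows, and look for switching. If the pooled values are bimodal, fit two Gaussians and use their weighted crossing as a threshold.

Next, find each cell's fraction of windows below it. Only cells near one count as persistently slow. Report their proportion over your two minutes of confinement, and quote the average of those fractions separately as time spent slow.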